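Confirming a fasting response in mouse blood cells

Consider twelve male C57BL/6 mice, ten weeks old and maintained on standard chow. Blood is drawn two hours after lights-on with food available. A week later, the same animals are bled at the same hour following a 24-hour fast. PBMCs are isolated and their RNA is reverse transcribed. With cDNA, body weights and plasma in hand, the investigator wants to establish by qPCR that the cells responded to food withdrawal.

Mouse PBMCs register a 24-hour fast by turning down the SREBP-1 lipid synthesis pathway as insulin declines. The appropriate controls are therefore Srebf1, Insig1 and Scd1, each of which should decrease.

PPARα targets seem the natural choice, since fasting releases fatty acids that activate this receptor, and they serve well in human PBMCs. In the mouse cells, however, Cpt1a and Slc25a20 are not clearly induced, while Plin2 declines.

For each animal and gene, calculate:

ΔCt = target Ct − mean reference Ct

ΔΔCt = fasted ΔCt − fed ΔCt

Fold change = 2^(−ΔΔCt)

Assess the twelve mice together, because those with low starting expression tend to change less. The response is confirmed when all three fold changes lie below one and the physiology agrees: glucose and insulin are lower, blood β-hydroxybutyrate is near 1 mM, and about 13% of body weight has been lost.

These expectations rest on little evidence, and findings differ among laboratories. Verify them in a local pilot, and repeat it whenever sex, strain, diet or fasting duration changes.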